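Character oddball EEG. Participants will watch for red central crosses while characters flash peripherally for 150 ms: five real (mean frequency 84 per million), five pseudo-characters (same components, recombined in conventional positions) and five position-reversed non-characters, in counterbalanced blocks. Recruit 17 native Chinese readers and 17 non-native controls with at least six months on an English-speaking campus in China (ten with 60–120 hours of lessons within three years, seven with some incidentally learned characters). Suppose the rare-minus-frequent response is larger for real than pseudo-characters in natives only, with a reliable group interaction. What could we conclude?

Start with what separates your real and pseudo-characters besides being words. With only five of each, they could differ in symmetry, spacing or stroke junctions despite sharing components. However, both groups see the same images, so a purely visual difference should appear in both. It would have to act much more strongly in expert readers to produce your interaction, and matching components and positions leaves little room for that.

Your controls also aren't completely naive. Lessons and campus life may have made some real characters familiar, but that would move them towards the natives and shrink the interaction. Their limited exposure is unlikely to have created it.

The assumption I would check is that the ordinary response to a character cancels in the subtraction. If you subtract frequent items of one category from rare items of another, any native-specific response to real characters remains, whether or not rarity was detected. The controls cannot remove it, because they lack that response. This could be as large as the mismatch effect itself, so use your counterbalanced blocks to compare the same items when rare and when frequent. It affects whether you can call the result a mismatch response, although either version reflects knowledge of the characters.

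You could reasonably conclude that native reading experience makes the brain distinguish these real characters from well-formed pseudo-characters even when they are peripheral and irrelevant to the task. Since components and positional legality are matched, this points to stored knowledge of whole characters. The design does not separate familiar visual form from sound or meaning, and the cross task supports processing without deliberate reading, rather than a complete absence of attention.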